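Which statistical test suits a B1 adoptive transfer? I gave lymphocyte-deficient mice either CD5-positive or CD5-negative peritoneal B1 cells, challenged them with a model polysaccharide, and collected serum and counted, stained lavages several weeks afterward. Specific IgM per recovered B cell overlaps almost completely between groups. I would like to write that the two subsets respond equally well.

**Best answer:** Before picking a test, find out what each mouse ended up carrying. Even a clean CD5-positive sort can yield recipients with plenty of CD5-negative cells weeks later. Your groups might overlap because they share the responding population, which a total B cell denominator cannot reveal.

Draw a B1 gate without CD5 (CD19+, IgM-high, IgD-low, CD43+, CD23−), then split it using a CD5 staining control and normal wild-type cells. Convert each subset to an absolute number by multiplying its share of live cells by the live lavage yield.

If the recipients still match their inputs, compare groups as planned. If they are mixed, plot undivided specific IgM against each subset's number, run Spearman correlations, and inspect both groups individually. A trend with B1b in both suggests CD5-negative responders, provided total B1 number does not explain it equally well. Total IgM, splenic antibody-secreting cells and unimmunized recipients help assess reconstitution, migration and activation-related CD5 loss, respectively.

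Published experience is small and mixed, so verify the shift in your own samples.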